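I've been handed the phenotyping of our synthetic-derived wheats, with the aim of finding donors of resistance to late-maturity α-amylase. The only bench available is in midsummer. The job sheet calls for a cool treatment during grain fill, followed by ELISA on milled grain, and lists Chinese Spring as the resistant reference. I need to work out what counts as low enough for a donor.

Will Chinese Spring actually be negative? It's a tall 7B (LMA-1) type, so summer chilling could induce it, and I'd end up approving susceptible donors. I can't count on heat keeping things quiet as it does in unchilled semi-dwarfs. Followed by cold, it can heighten expression and reshuffle my candidates.

I'll anchor on Hartog and Janz instead, checking each run that their chilled replicates resemble unchilled ones while susceptible checks read high. My ceiling will be their chilled mean log absorbance plus three standard deviations. Since labs disagree, I'll also compare chilled and unchilled Chinese Spring myself.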